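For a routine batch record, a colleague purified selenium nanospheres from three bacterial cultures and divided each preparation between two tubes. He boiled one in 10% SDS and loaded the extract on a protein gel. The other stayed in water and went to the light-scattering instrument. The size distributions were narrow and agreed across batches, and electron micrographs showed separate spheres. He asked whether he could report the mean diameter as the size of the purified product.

He can report it as planned. Diameters need extra interpretation when the particles being sized have been through detergent. A 2% Triton X-100 wash can aggregate them more than boiling 10% SDS, despite taking away less of their lipid-rich cap. SDS itself may leave diameter unaltered or enlarge it as cap is removed, with no known reason for the disagreement even in one strain. Experience varies between labs, so anyone using either wash should check cap composition and aggregation separately against untreated particles.

Here, the preparations were divided before any SDS was added, and the sized particles stayed in water. Whatever boiling did in the gel tube could not affect them. They already are the untreated material, and the ordinary workflow applies.

1. Mix each water suspension gently and dilute it into the instrument's working range, using clean water and a dust-free cuvette.
2. Let the sample reach the measurement temperature, and use the matching viscosity setting.
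3. Take three readings per batch, inspecting the correlation curves and distributions for dust or settling.
4. Average the readings within each batch, then report the mean and standard deviation of the three batch averages, together with polydispersity.
5. Compare with several microscopy fields. A somewhat larger light-scattering value is normal, because it includes the coating and associated water and gives more weight to larger particles.
6. Record the value as the hydrodynamic diameter in water, stating the purification method, temperature and sample age.

His existing readings will serve wherever they already meet these routine conditions. The narrow distributions and separate spheres support taking the diameter at face value, and the gel can be filed alongside it as a profile of SDS-extractable proteins. A detergent comparison, boiling series or full cap analysis would add nothing to the question he asked, so the batch record can go ahead.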